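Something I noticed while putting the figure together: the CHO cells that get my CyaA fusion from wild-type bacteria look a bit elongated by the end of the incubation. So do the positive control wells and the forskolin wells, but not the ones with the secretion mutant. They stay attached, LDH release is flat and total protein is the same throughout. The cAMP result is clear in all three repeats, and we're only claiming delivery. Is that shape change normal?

Yes, that is normal. CHO cells elongate when their cAMP rises, because protein kinase A activation reorganises the cytoskeleton. The response is so well established that CHO elongation is a classic assay for cholera toxin and E. coli heat-labile toxin, which both raise cAMP.

Your controls fit that explanation. Forskolin produces the shape without any bacteria, the positive control produces it with a different substrate, and the secretion mutant shows that exposure to bacteria alone is not enough. With the cells attached, LDH flat and total protein unchanged, there is no sign of damage or cell loss that would distort the measurement.

You don't need any further experiments for a delivery claim, so go ahead with the figure, using the cAMP data from your three repeats. If the cells are shown, a sentence such as this will cover it: "Cells receiving CyaA fusions or forskolin became slightly elongated, consistent with the known response of CHO cells to elevated cAMP." Just avoid presenting the elongation as an activity of your protein, since the CyaA reporter is enough to account for it.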